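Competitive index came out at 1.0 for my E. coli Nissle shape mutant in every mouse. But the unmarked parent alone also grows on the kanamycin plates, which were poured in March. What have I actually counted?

You have most likely counted total Nissle twice. If both strains grow on kanamycin, dividing that count by the total gives 1.0 for the inoculum and every mouse, whatever the mutant did. Its fitness is still unknown. Check your inoculum counts: a 1:1 mix should give half as many colonies on kanamycin as on plain agar.

The plates are the main suspect. Kanamycin keeps fairly well in the cold, so besides age, consider whether it was left out, underdosed or added to very hot agar. The next possibility is a parent stock contaminated or swapped with the mutant. Least likely, given your index, is breakthrough from a heavy streak, which would show growth only in the thickest part.

To tell these apart overnight, pour LB with 50 µg/mL kanamycin from a new stock, added at about 55 °C. Spot dilutions of the parent, the mutant and a sensitive K-12 strain on old, new and plain plates. If the parent and K-12 grow on old kanamycin but not new, discard the March batch. If the parent grows on new plates while K-12 dies, check colonies by PCR across the deletion and return to an earlier stock.

You may not need more mice. If you kept the total count plates, patch about 100 colonies per mouse and from the inoculum onto fresh kanamycin and plain agar, which will reveal a severalfold defect. Otherwise, replate glycerol-frozen samples, bearing in mind that a shape mutant may survive freezing differently, or run strain-specific qPCR on frozen feces. If the mice are still colonized, collect pellets now. If the parent culture contained mutant, repeat the experiment.

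Calculate the index as the mutant to parent ratio in the output divided by that in the input, taking parent as total minus resistant. Next time, plate each strain alone as a control, and consider giving the parent its own neutral marker, since subtraction is noisy.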